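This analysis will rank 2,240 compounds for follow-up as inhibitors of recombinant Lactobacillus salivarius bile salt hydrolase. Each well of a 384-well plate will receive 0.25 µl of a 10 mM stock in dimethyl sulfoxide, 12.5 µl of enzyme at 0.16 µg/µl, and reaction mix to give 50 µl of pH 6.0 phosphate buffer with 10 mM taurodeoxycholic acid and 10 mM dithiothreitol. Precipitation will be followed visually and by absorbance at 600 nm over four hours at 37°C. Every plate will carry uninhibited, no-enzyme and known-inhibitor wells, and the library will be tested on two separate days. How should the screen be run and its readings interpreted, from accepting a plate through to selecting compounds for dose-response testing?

Each well contains 50 µM compound, 0.5% dimethyl sulfoxide and 2 µg enzyme, roughly 1 µM in subunits. Complete hydrolysis releases about 4 mg/ml deoxycholic acid, far above its solubility at pH 6. Appreciable enzyme inhibition or solubilisation would generally need several percent solvent or more, so 0.5% should matter little, especially when matched in controls.

Substrate exhaustion matters more for ranking. The 500 nmol supplied allows roughly 9,000 turnovers per subunit, taking about 15 to 150 minutes at an illustrative one to ten per second. Partly inhibited wells could therefore catch up by four hours, but following the time course captures their delay.

Coloured or insoluble compounds could add absorbance, although 50 µM is small beside millimolar product, and initial readings should expose them.

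The screen can proceed as planned, with 0.5% solvent in all controls and readings immediately and every five to ten minutes. Plates should be accepted when no-enzyme wells stay clear, the known inhibitor suppresses precipitation, and Z′ is about 0.5 or better while uninhibited wells are still rising. At that time, baseline-subtracted readings should be scaled between the plate's uninhibited and no-enzyme controls, with precipitation delay and visual inspection as support. Compounds giving, for example, at least 50% suppression and exceeding three control standard deviations on both days should advance to dose-response testing from fresh stock. Because turbidity is nonlinear, a taurine-release assay should confirm inhibition and establish potency.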